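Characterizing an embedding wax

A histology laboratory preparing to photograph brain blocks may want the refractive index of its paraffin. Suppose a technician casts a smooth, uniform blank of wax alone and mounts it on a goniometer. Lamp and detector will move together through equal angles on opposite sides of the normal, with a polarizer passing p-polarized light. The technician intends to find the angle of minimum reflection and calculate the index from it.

The minimum marks Brewster's angle, and the index is n = tan θ. A minimum at 57°, for example, corresponds to about 1.54.

Exact alignment becomes a drawback when photographing human neocortex in paraffin, where it yields poor tissue contrast and strong stripes, and the lamp is better raised a few degrees. This blank contains no tissue whose contrast could suffer. Here the angle itself is the quantity sought, and a deliberate offset would only introduce error. The technician should keep the two angles equal, locate the minimum carefully and take its tangent.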